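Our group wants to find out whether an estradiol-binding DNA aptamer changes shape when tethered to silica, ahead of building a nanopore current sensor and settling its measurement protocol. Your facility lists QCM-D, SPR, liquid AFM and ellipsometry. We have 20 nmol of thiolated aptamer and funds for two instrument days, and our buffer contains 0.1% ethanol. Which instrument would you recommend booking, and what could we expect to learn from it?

I would book QCM-D for both days. It senses the water coupled to the DNA and the softness of the layer, so it can reveal a rearrangement even though estradiol, at 272 Da, adds almost no mass.

Use silica-coated crystals with your intended pore chemistry, typically an aminosilane followed by a maleimide linker such as sulfo-SMCC, because thiols won't attach directly to silica. Silanise beforehand, add the linker just before use, and reduce, desalt and fold the aptamer. About 0.5 mL at 1 to 2 µM uses at most 1 nmol per crystal, leaving plenty for pores.

On day one, follow immobilisation, cap the remaining maleimides and establish a stable baseline with blank injections. On day two, run estradiol from about 1 nM to 1 µM with washouts, and repeat on a second crystal. Use your intended sensing buffer and run a scrambled DNA control in parallel, or at least a capped surface without DNA. Match the 0.1% ethanol exactly in every solution, since a mismatch can mimic binding, and use glass vials and short tubing because estradiol sticks to plastics.

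A frequency rise with falling dissipation suggests compaction and water loss, while the reverse suggests a more extended layer. Expect small shifts, perhaps a few hertz or less. You should also learn the useful concentration range, approximate equilibration time and reversibility, though a pore may saturate at lower concentrations. You won't obtain a structure, and a flat result wouldn't exclude a pore response driven by charge redistribution.

If your pore rectifies, plan to read it at the polarity passing less current, where compaction should lower the current and extension should raise it. Changes in the layer's charge density and ion permeability add there, but tend to cancel at the other polarity. This isn't a sure prediction, so check it with full sweeps on your first pores.

SPR is better for affinity and kinetics, but normally uses gold and struggles with such small targets. Liquid AFM and ellipsometry would have difficulty resolving the likely height change. If QCM-D shows nothing, confirm binding in solution before trying a few pores.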